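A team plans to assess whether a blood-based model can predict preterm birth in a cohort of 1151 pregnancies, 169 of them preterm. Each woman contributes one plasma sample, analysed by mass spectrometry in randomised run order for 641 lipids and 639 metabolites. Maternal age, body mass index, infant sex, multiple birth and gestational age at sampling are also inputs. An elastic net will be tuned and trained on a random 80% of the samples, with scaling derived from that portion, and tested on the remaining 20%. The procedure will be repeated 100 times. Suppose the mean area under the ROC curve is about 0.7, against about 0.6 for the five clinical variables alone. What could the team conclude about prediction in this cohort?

Plasma lipids and metabolites change with gestation, so the first question is whether the model could merely be reading when blood was drawn. If samples had been taken at delivery, sampling age would almost define the outcome. However, that variable is already in the clinical model, which reaches only about 0.6 rather than nearly 1. A gross timing difference is therefore unlikely to explain the gain.

With 1,280 molecular features and 169 cases, overfitting is the other candidate. Here tuning and scaling are confined to the training portion, each woman appears once, and run order is randomised. If the molecules carried no information, held-out performance would stay near 0.6 or fall as noise was added. Each test set holds about 34 cases, giving a rough standard error of 0.05 for one split. Averaging 100 splits removes the luck of a particular partition, although the splits share women and are not independent replications.

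The team could reasonably conclude that the model predicts preterm birth modestly within this cohort, and that the plasma measurements add information beyond the five clinical variables as modelled. An area of 0.7 means that a randomly chosen preterm pregnancy outranks a term pregnancy about 70% of the time. The paired gain of about 0.1 should be reported with uncertainty that respects the overlapping splits. Usefulness for screening and performance in other populations would need separate validation.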